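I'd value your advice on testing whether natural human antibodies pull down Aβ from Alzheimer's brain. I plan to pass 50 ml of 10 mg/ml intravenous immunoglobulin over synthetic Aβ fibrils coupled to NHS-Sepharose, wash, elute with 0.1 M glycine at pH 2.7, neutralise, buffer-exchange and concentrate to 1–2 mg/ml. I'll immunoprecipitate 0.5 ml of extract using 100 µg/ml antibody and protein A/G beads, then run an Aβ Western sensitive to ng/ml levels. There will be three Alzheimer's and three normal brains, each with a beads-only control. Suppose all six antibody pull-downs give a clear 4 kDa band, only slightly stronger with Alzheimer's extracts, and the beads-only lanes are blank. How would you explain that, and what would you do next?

Alzheimer's extracts should usually contain much more Aβ than normal ones, so nearly equal bands suggest a shared source. Your beads-only lanes omit the antibody, and therefore anything it carries.

The column is the obvious candidate. Only some fibril subunits are covalently attached, and pH 2.7 can release others alongside the antibodies. After neutralisation, antibody-bound or aggregated Aβ would survive buffer exchange and be concentrated. Each pull-down contains 50 µg of IgG, roughly 330 pmol. If just 1% carried one peptide, that would add about 15 ng of Aβ, against only 0.5 ng from extract containing 1 ng/ml.

Aβ in aged normal brains could instead be saturating a small active antibody fraction, but that requires all three controls to contain enough, whereas slight column leakage explains every lane.

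Most likely, the bands are largely synthetic Aβ from your column. The small Alzheimer's increment might be real capture, but isn't established. Blot 50 µg of antibody alone and run a buffer-only immunoprecipitation. If these are positive, separate IgG from Aβ by size exclusion under dissociating conditions, or purify on non-Aβ fibrils if the antibodies cross-react. Confirm that the preparation is blank before repeating, with flow-through IgG as a control.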